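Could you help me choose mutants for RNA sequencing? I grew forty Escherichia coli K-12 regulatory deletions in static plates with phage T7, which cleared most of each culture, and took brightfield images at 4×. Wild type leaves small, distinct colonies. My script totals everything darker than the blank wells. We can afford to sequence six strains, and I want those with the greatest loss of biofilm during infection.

Your cultures lysed heavily, and under those conditions matrix-deficient cells can form large aggregates that wild type lacks. Your script would count them, so your best candidates could look normal. Before choosing, image a strain lacking matrix synthesis genes with and without T7, beside wild type. If it forms aggregates larger than real colonies, set a maximum object area that brings it near zero, rescore every well and then rank. If sizes overlap, label matrix instead. Evidence across species is thin, so confirm your six with a matrix stain.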